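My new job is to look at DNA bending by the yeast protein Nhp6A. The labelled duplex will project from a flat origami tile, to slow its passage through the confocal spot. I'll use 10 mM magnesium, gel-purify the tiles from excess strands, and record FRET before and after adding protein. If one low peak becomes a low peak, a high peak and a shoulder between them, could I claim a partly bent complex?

Leftover labelled strands would be most people's first suspect, but the gel purification should remove them. I'm more bothered that something included purely for convenience will be present in every measurement. A clean starting trace shows only that this extra component is quiet by itself. If it gives a signal in company with the protein, that signal arrives at exactly the moment the biology does.

For me the extra component is the tile. I know that TATA-binding protein with origami force clamps yields density around E = 0.4–0.5 that linear DNA doesn't. Since the cause is unknown, I can't say whether a tile and Nhp6A will do likewise, or where the density would fall. If they do, I'd be inventing a conformation and overcounting bent molecules.

So the claim has to wait for four samples: the same labelled duplex on and off the tile, each with and without Nhp6A, all with identical magnesium, concentrations and burst selection. A shoulder on the free duplex would leave an intermediate possible, though I'd still have dye effects and fast exchange to exclude. If it's only on the tile, I'll try another sequence and another bending protein. Should it persist unchanged, I'll fit it as a background Gaussian of fixed area, and take the bent fraction from the two outer peaks.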